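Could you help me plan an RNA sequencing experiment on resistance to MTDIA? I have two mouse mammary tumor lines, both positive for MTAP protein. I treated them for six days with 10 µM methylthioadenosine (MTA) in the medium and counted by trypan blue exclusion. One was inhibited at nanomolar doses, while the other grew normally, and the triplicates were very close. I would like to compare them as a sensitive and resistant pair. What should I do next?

Before sequencing anything, treat both lines for at least 12 days. Cells that are unaffected on day 6 can have a nanomolar IC50 by day 12, so you may have two sensitive lines that respond at different speeds. Neither close triplicates nor the first line's response shows that the second was exposed for long enough.

1. Prepare a broad MTDIA series from about 1 nM upward at each of 0, 10 and 20 µM MTA, with a control lacking inhibitor at each level. The cells' own MTA diffuses away, and your 10 µM may be too little. Going to 20 µM can lower an IC50 by orders of magnitude.
2. Replace the medium, MTDIA and MTA every 48 hours.
3. On days 4, 8 and 12, count viable cells in a small sample and reseed the rest in larger vessels so that the controls never stop growing. Record the fraction you keep.
4. Correct each total by dividing it by the product of the fractions kept at earlier passages. Divide the corrected treated total by the corrected control total for the same day and MTA level. The dose at which this ratio is 0.5 is your absolute IC50.
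5. Plot IC50 against time, and carry on past day 12 if it is still dropping. The suggested duration comes from only a few human prostate lines, so your mouse cells may differ. Repeat any inconsistent readings, which can occur midway through the course.
6. Attach the duration and MTA concentration to every value you report.

You could also blot for MTAP around day 4. An increase would hint that the cells are compensating, but that link is unproven and the blot cannot replace the counts.

For now, label the second line unresolved. Sequence it as your resistant comparator only if its curves stay flat for the entire course.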